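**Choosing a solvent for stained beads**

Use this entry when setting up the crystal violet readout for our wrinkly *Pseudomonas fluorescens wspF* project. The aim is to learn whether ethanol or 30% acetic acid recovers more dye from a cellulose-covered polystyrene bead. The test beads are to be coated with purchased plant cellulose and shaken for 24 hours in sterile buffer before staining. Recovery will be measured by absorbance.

Smooth cells complicate attribution when biomass is grown from a supposedly pure wrinkly culture. These beads carry purchased cellulose and no bacteria, so the ordinary comparison applies.

1. Stain and rinse all beads identically, so that they start with comparable dye loads.
2. Extract three beads per solvent in equal volumes for equal times, so that only the solvent differs.
3. Read absorbance at 590 nm against dye standards in the matching solvent, to convert readings into amounts.
4. Adopt the solvent that recovers more dye per bead.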